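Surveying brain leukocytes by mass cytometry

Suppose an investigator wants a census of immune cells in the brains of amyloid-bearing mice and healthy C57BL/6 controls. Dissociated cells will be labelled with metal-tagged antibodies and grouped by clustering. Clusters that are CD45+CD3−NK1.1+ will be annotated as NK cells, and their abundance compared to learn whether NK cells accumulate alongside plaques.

NK1.1 signal alone does not establish lineage. By flow cytometry, with at least one panel, symptomatic SOD1-G93A spinal cord has higher frequencies of NK1.1-stained microglia and other myeloid cells than wildtype. Laboratories report differing results, and amyloid brain measured with metal tags needs its own examination. Inspect CD45, CX3CR1 and F4/80 in each candidate cluster from both groups. Set aside CD45-intermediate CX3CR1+ and CD45-high F4/80+ cells, without excluding on CD11b alone, which also marks mature NK cells. Give the NK label only to remaining cells that express NKp46 or CD49b.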